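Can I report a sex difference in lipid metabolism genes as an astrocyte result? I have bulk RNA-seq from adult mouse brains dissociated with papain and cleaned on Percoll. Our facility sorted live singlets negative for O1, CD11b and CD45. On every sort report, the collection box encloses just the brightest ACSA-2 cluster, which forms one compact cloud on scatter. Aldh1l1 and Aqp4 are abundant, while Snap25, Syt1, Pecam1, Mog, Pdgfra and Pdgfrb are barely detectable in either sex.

Bulk libraries contain RNA from every collected event, whether or not it is an intact cell. This causes trouble when an adult brain sort includes ACSA-2-intermediate events, which have their own scatter profile and carry neuronal and endothelial RNA past the standard exclusions, despite poor neuron survival.

Your facility collected just the brightest cluster, so that population was left out, and your marker levels agree. You have no reason to sort again or adjust for it. Go ahead with the ordinary comparison between sexes, and report the result for ACSA-2-high astrocytes.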